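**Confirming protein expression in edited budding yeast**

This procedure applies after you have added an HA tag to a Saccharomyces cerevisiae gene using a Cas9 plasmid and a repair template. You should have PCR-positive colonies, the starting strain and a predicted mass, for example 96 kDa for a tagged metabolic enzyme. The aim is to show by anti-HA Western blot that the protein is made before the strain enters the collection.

1. **Read the Cas9 annotation on the plasmid.** HA-tagged Cas9 can persist after selection ends. Its bands look specific because the starting strain lacks them. If Cas9 has no HA, the usual two-strain comparison is enough.
2. **Otherwise, prepare a strain carrying the guide-free Cas9 vector and no other HA tag.** This is the most important control, because it shows what the nuclease alone contributes.
3. **Harvest all three strains at the same growth phase and run an extended gel.** Competing bands may be only a few kilodaltons apart.
4. **Keep the membrane whole.** The control must show intact Cas9, around 168 kDa, to be informative. In Plasmodium, limited evidence points to an additional fragment around 95 kDa. Yeast may differ, so inspect the whole control lane.
5. **Accept only a band exclusive to the edited strain.** Correct size and PCR results cannot distinguish the enzyme from a Cas9 fragment.
6. **Resolve overlap by curing the plasmid.** Verify loss by PCR and anti-Cas9, then blot again. A band that remains, and is absent from the starting strain, can be assigned to the enzyme.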